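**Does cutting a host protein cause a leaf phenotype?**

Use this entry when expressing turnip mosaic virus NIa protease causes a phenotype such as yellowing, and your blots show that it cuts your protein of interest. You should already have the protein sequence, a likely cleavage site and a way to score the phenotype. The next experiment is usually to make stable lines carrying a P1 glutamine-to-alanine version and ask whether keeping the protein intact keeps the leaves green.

1. Write out the planned mutant from P8 to P3′ before making lines. If it is still cut, continued yellowing could wrongly suggest that cleavage is irrelevant.
2. Move the cut one or two residues each way, flagging any P4 valine paired with a P1′ alanine, serine, glycine or threonine. Do not require glutamine, because NIa sometimes accepts other P1 residues.
3. Look hardest at P5. A valine there can probably anchor a cut one residue upstream, with your introduced alanine as P1′.
4. If that register fits, make both P2 and P1 alanine and rescan, since this also replaces the shifted site's P1. If nothing is flagged, keep the single change.
5. Compare wild type and mutants, tagged at both ends, with active and inactive protease. Require the absence of fragments, because full-length protein persists during partial cleavage. The remedy is known from only one protein, so always verify it.
6. Score yellowing only with a verified construct that still functions without protease, because the substitutions could themselves alter the protein's activity.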